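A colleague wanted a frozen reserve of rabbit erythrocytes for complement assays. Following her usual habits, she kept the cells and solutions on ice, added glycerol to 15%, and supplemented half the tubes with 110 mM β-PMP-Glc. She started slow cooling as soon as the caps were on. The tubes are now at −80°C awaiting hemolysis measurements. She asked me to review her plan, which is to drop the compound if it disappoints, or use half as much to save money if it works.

Neither decision would follow from this run. Her tubes had no warm preincubation, and without one this ice recrystallization inhibitor can cost red cells some 10–20 percentage points of integrity relative to glycerol alone. Given 5–10 minutes at room temperature, it can add about that much. A poor thaw could therefore make her discard a useful compound.

I recommend repeating the run with a timed 10 minutes on the bench before cooling. She should also compare holds of 0, 5, 10 and 30 minutes at both temperatures, stagger the mixing, and pair every condition with glycerol alone. That comparison matters because the timing rests on one laboratory's experience and may differ for rabbit cells.

She should rank conditions after a 37°C thaw by percent integrity, which is 100 × [1 − (1 − fractional hematocrit) × supernatant hemoglobin / total hemoglobin], and check the best for methemoglobin.

The economy measure needs its own test. Dropping to 55 mM can push survival below the control, so she should freeze a dose series before committing her reserve.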